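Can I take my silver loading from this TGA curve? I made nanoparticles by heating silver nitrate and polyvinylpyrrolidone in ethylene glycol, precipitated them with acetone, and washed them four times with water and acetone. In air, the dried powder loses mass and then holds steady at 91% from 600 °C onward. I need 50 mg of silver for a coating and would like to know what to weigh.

Yes, use 91% and weigh 50/0.91, or about 55 mg, of powder.

A residue can overstate silver when particles are reduced with sodium borohydride and collected with acetone, because sodium borate can precipitate alongside them and remain after heating. Such powders need a direct silver assay. Your reductant was ethylene glycol, however, and nothing in your recipe supplies boron or sodium. The glycol evaporates and the polymer burns off in air, leaving silver. Your steady plateau can be read in the ordinary way, with no salt correction.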